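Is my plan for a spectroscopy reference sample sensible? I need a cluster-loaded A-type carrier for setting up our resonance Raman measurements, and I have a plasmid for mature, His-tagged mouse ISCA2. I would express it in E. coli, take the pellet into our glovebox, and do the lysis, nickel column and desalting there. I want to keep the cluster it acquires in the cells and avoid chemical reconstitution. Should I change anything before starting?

Go ahead and do the whole purification in the glovebox. The A-type carrier to be wary of there is His-tagged mouse ISCA1, which can precipitate anaerobically but purifies with its cluster in air. Findings on ISCA1 loading and transfer vary among groups, so measure both if you ever move on to it. Your plasmid encodes ISCA2, which stays soluble and keeps its [2Fe–2S] cluster through anaerobic purification.

The ordinary procedure will serve.

1. Degas the buffers and let them equilibrate in the box. Bring in the resin, columns and plasticware early enough for them to lose their oxygen.

2. Express the protein, harvest the cells and pass the pellet through the antechamber. Check the oxygen monitor before opening the tube.

3. Resuspend and lyse the cells in deoxygenated buffer, keeping the sample cool.

4. Clarify the lysate. If the centrifuge is outside, use gas-tight tubes and open them only after they are back inside.

5. Apply the supernatant to equilibrated nickel resin, wash away unbound protein and elute with imidazole, collecting the colored fractions.

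6. Desalt into anaerobic buffer and assess purity by SDS-PAGE.

7. Record a UV-visible spectrum in a sealed cuvette. Measure protein, iron and acid-labile sulfide to establish occupancy. One [2Fe–2S] cluster per dimer corresponds to one iron and one sulfide per monomer.

8. Concentrate the protein inside the box, load the Raman holder, and freeze the sample without exposing it to air. Store spare aliquots in liquid nitrogen, and keep the absorption spectrum for comparison after thawing.

A parallel preparation in air would spend cells on a question that is already answered for this protein. Keep your plan and put the entire pellet through the anaerobic route.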